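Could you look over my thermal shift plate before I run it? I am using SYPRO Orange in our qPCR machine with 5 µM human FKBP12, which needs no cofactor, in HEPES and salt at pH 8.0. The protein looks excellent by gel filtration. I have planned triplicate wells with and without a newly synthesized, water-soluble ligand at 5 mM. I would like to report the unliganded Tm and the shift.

Add a matching set of Chelex-treated wells. Stray metal can stabilize proteins that normally need none, and just 0.1 mol% in your ligand would equal your protein concentration. Incubate protein, buffer and ligand separately with pH-equilibrated resin, around 50 mg per mL, mixing for an hour. Remove it, recheck pH and concentration, then add dye. Run these beside your untreated wells. A drop beyond replicate scatter points to metal, which you should confirm with 1 mM EDTA and separate metal add-back wells. Calculate both reported numbers from the treated set.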